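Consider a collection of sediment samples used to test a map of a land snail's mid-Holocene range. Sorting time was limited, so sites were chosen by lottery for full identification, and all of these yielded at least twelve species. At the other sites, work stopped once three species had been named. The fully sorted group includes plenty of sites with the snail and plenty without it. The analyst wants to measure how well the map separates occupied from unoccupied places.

The usual approach is to exclude short species lists, and its weakness is that it can change the kinds of places being tested. Where rich sites are concentrated in predicted-suitable areas, exclusion strips out easy true negatives, and specificity and AUC can decline despite the better records.

In this collection, however, a lottery decided which lists would be short. The fully sorted sites are a random sample of all the sites, so their predicted suitability differs from the rest only by chance. Excluding the others removes unreliable absences without systematically shifting the test, and it is the right thing to do.

Keep the fully sorted sites and apply a suitability threshold fixed from modern records. Calculate sensitivity as the fraction of sites with the snail that were predicted suitable, and specificity as the fraction without it that were predicted unsuitable. Add the two and subtract one to obtain the true skill statistic. Report these with AUC, class counts and prevalence, remembering that even complete sorting cannot recover a species whose shells were never preserved.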